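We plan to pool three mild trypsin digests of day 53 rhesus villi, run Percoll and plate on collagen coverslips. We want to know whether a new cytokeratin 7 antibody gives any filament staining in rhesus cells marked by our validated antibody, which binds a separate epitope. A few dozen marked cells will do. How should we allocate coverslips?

Stopping at three digests collects only the readily released cells, and a partial harvest can differ sharply from what stays behind. In these villi, the plentiful, pure trophoblasts arrive in rounds 4–8, while the sparse early pool is rich in cells that also carry vimentin.

That matters when an answer depends on yield or cell identity. Yours depends on two antibodies staining the same cell, and any cell containing cytokeratin 7 will serve. Most early cells qualify.

Keep your three digests. Plate small spots on two coverslips for double staining, one for each antibody alone to check bleed-through, and one without primary antibodies. Then look for matching filaments cell by cell.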